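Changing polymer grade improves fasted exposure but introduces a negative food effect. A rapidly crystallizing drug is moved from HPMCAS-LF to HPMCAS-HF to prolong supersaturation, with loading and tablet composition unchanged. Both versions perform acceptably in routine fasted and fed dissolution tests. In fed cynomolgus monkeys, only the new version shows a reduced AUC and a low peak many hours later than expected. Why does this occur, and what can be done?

Most likely, HF dissolves too late in the fed gut. LF dissolves above about pH 5.5, whereas HF needs about 6.8 to dissolve fully. The fed cynomolgus intestine is around pH 5 to 6, and routine fed medium at 5.8 misses the acidic end. HF can sustain supersaturation at 5.8 yet barely release at 5.0 to 5.5.

Meanwhile, over hours in the stomach and acidic intestine, the undissolved dispersion takes up water and the drug can crystallize inside it, so higher pH downstream may not rescue exposure. Slow emptying alone is less convincing, since LF faced the same meal.

To check this explanation, run both tablets and a crystalline control in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 for five hours, at 75 rpm and at least twice crystalline solubility. Suspect HF if it alone fails to supersaturate at 5.5. Separately, hold both tablets in fed gastric medium for two to four hours, then transfer them to weakly buffered intestinal media at pH 5.5, 5.8, 6.2 and 6.8 under nonsink conditions. Release that recovers at 6.8 points to the polymer threshold. Poor recovery relative to unsoaked tablets, with crystals by XRPD, points to crystallization.

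I would try these fixes in order:

1. Keep the LF dispersion and add HPMC or a little HF as a precipitation inhibitor, checking that enough dissolves at fed pH.
2. Try a 1:1 LF/HF blend or MF, though MF dissolves around pH 6 and may also stall.
3. Lower the drug loading if crystals form before release.

Confirm the best candidate against LF and the crystalline control in a fed and fasted crossover with a standardized meal, sampling to 48 hours, including between 8 and 24.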